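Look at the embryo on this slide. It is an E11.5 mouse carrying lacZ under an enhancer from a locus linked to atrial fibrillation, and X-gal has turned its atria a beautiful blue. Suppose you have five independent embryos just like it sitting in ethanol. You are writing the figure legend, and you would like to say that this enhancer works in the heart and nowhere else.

Before you write that, look just underneath. That reddish mass is the liver, and stain there can escape you even in a specimen this tidy. We suspect its colour and position are responsible, although that explanation is untested. So you section before declaring the liver silent, beginning with enhancers that stain the heart, like yours, or have open chromatin in fetal liver. Tell your histologist to embed without xylene, or you may dissolve your evidence. Cut through both organs, check that the atria kept their colour, and search for blue inside liver cells.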